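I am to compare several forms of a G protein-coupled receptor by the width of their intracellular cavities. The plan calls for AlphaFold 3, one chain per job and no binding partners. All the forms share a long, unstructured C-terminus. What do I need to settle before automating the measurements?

I need to know whether those cavities are empty. In human PAR1 modeled alone, AlphaFold 3 frequently fills the cavity with the receptor's own tail. I can't assume mine does likewise, but my script would never notice.

I'll view about 25 models per form, and the final set as well. If tails insert, I'll try cutting the input after helix 8, the short helix beyond the last membrane span, and rerunning identical seeds, since deleting atoms moves nothing else. If any form's width distribution changes, every form gets that same cut.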